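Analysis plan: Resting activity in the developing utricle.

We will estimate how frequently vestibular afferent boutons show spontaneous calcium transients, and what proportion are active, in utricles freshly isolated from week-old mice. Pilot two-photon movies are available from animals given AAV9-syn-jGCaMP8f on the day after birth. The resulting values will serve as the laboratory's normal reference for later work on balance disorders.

Labelling will be validated before any reference value is accepted. In cochlear terminals, this viral approach can yield around tenfold fewer detected events than transgenic GCaMP6, probably because dim endings conceal small signals. That explanation is unconfirmed and may not extend to the utricle, so we will check directly.

1. We will image age-matched Snap25-GCaMP6s tissue under the pilot conditions, first confirming that its boutons are clearly visible live. Each field will run for at least five minutes.
2. Both sets will be motion-corrected, segmented and expressed as fluorescence change divided by baseline. Our starting criteria will require peaks above twice the trace's standard deviation and longer than 200 ms at half maximum.
3. We will calculate events per minute and active fractions among visible boutons over equal durations, then examine rate against resting brightness and noise.
4. Transgenic recordings will supply the reference unless the virus detects events at least comparably well. Markedly lower viral rates will be reported only as lower bounds.

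Immunolabelling will not count as validation, because it does not measure the photons available during live imaging.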